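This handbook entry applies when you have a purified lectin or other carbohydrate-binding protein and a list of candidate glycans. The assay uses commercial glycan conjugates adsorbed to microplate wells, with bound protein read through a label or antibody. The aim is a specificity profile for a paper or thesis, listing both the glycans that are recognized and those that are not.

1. **Buy every candidate on both polyacrylamide and human serum albumin.** This matters most. A uniform panel looks well controlled, but a ligand can bind on one carrier and be missed entirely on the other. Order both glycan-free carriers, and flag candidates sold in only one form.

2. **Record full structure, spacer and loading.** Products sharing a name can differ in all three. Include the precursor chain where possible, because a truncated epitope may fail.

3. **Coat both forms side by side at about 10 µg/ml, verify coating and titrate the protein.** Subtract the matching carrier and compare glycans within one carrier only. Antibody staining establishes presence, but your protein may need another presentation.

4. **Run at 4°C and your usual temperature.** Weak binding sometimes appears only in the cold.

5. **Test natural material.** Use phenotyped secretor and nonsecretor saliva, or glycosyltransferase-transfected cells with empty-vector controls. These can expose a missed ligand, although as mixtures they only corroborate an assignment.

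6. **Confirm positives to exclude nonspecific sticking.** Preincubate the protein with soluble conjugate, starting near 400 µg/ml, with a non-binding conjugate as control. Alternatively, remove the key sugar enzymatically and verify its loss. Blood group A can shield the underlying H fucose from fucosidase.

7. **Report conditions with every call.** Reproducible, specific signal on either carrier is binding, so name that carrier and temperature. Show discordant results separately and call them presentation-dependent. Reserve "no detectable binding" for failure on both carriers at both temperatures with working controls. Single-carrier negatives, and those contradicted by natural material, remain unresolved.

Direct evidence for carrier dependence is slim. Its frequency is unknown, poor accessibility is only a suspected cause, and neither carrier is known to be generally better, so let your paired wells decide. One carrier suffices for finding a few hits or using a validated protein and conjugate pair.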